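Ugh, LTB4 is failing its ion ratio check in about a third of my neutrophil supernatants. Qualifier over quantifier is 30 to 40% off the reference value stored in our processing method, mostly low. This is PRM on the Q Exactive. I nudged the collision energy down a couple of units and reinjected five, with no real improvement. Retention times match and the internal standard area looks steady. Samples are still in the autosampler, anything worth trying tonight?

My best bet is something coeluting under the quantifier, or a qualifier too weak to measure well. Collision energy is unlikely to explain only a third failing, so restore the original setting.

Tonight, inject a blank plus low and mid standards, and compare their ratios with the stored value. Meanwhile, sort your samples by LTB4 area.

- If standards pass but strong samples fail, suspect interference. Overlay the fragment traces at 5 ppm and look for shoulders or offset apexes. The 6-trans isomers and 5S,12S-diHETE share LTB4's precursor and m/z 195 fragment, so try a shallower gradient on two failures and a standard, widening the PRM time window.
- If only weak samples and the low standard fail, you're probably short of ions. Check the integration, then inject more, or raise the maximum injection time if scans are reaching it. Keep about ten points across the peak.
- If both standards run low, the stored reference may be stale or from different settings, pushing borderline samples over the limit. Reset it from this batch's standards, document the change and reprocess.

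If it's still unresolved, check whether another fragment gives a consistent concentration, and flag the failures, since interference would inflate them. Recap the vials and move them to −80 °C before you leave.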